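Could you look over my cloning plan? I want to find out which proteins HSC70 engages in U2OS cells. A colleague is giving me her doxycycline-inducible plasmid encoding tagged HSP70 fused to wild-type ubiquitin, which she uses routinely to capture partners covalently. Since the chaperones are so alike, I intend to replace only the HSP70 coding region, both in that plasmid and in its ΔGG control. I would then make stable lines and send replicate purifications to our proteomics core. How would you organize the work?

Change the ubiquitin when you change the bait. In U2OS cells, HSC70 fused to wild-type ubiquitin gives almost no significant partners. With lysine 48 replaced by arginine (K48R), expect hundreds or more. HSP70 works with either version despite being 85% identical, so your colleague's success does not carry over. Lysine 48 may seed chains that route HSC70 and its captives to the proteasome, or the wild-type fusion may simply express or conjugate poorly.

I would work in this order.

1. Insert HSC70 and introduce K48R into the fused ubiquitin. Count residues from the start of ubiquitin itself, so that you mutate the correct lysine.

2. Make the control with K48R too. It should differ from the trap only in lacking ubiquitin's last two glycines, which prevents conjugation. Swapping the bait into her control without that mutation would leave you with a mismatched pair.

3. Sequence both plasmids, checking the bait, the junctions, position 48 and the end of the ubiquitin.

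4. Establish the lines, induce them, and blot for the tag. Look for similar bait levels and for a ladder of larger conjugates in the trap compared with the control.

5. Run a small purification and probe for a few known HSC70 partners. They should be enriched over ΔGG. If they are not, sort out induction and recovery before paying for instrument time.

6. Grow independent replicates, process trap and control together, and call partners by significant enrichment over the K48R ΔGG samples.

If you later add HSP70 for comparison, give it K48R as well. You should not expect more HSP70 partners from that, but both baits will then share a design that works.

For now, order the mutagenesis primers, and start the stable lines once both HSC70 plasmids are confirmed as K48R.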